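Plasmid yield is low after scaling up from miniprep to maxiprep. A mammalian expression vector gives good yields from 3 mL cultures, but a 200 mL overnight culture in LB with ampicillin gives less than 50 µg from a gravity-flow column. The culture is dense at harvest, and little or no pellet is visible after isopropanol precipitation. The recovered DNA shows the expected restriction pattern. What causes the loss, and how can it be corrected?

The likeliest cause is loss of the isopropanol pellet, which is glassy and detaches easily, followed by plasmid loss during growth. To distinguish them, miniprep 3 mL of the large culture at harvest. A good yield implicates the purification, and a poor one implicates the culture.

1. For precipitation losses, mix in 0.7 volumes of room-temperature isopropanol and spin at 15,000 × g for 30 minutes at 4 °C. Mark the pellet position and pipette off the supernatant, saving it for respinning.
2. Ampicillin is rapidly degraded, letting plasmid-free cells take over. Use a fresh colony, dilute an eight-hour starter 1:1,000 into 100 µg/mL carbenicillin, and harvest at 12 to 16 hours.
3. Excess biomass impairs lysis, so halve the input or double the lysis buffer volumes.

If losses persist, run precipitated lysate, flow-through, wash and eluate samples on a gel to locate them.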